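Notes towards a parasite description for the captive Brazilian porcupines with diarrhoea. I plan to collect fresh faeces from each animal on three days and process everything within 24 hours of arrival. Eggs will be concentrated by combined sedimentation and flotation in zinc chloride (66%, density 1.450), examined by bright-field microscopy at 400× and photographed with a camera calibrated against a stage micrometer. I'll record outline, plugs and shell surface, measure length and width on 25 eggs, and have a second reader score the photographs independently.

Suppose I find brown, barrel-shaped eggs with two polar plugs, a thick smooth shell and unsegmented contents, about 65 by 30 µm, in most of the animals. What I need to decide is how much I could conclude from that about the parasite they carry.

Your eggs first have to get into the faeces, either from worms in the animal or by passing through from contaminated food. Passage is a poor explanation for eggs in most of these herbivores, especially if they recur across your three days. Unsegmented contents fit freshly laid whipworm eggs, which take weeks to embryonate and will change little during your processing.

They then sediment in water and rise readily at density 1.450. Such concentrated zinc chloride can draw out water and distort eggs, but thin-shelled ones suffer most, and damage appears as collapse, wrinkling or displaced plugs. To mislead you, it would have to create a regular barrel with two plugs or uniformly erase shell ornament, and neither is likely during an ordinary flotation. Reading promptly is enough, and a water mount of the sediment would confirm the shape for your description.

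At the microscope, the main alternative is a capillariid, whose eggs also have two plugs and overlap in size. Those usually have pitted, striated or netted shells, straighter sides and flatter plugs. A brown, thick, smooth shell at 400× favours Trichuris, and protruding plugs in your photographs would strengthen that.

You can reasonably conclude that the positive animals carry a whipworm, reported as Trichuris sp. on egg morphology, with eggs of about 65 by 30 µm. Egg dimensions overlap too much to name a species or establish a new one, which needs adult worms or sequences such as ITS and cox1. The infection may contribute to the diarrhoea, but eggs alone don't establish that.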